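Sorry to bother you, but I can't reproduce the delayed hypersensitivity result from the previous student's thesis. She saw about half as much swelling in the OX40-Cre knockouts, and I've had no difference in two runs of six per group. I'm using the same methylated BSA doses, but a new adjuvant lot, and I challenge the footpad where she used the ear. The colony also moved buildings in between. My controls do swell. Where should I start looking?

Start with the challenge site, since ear and footpad responses needn't depend on the same cells. Challenge the ear in one cohort and the footpad in another, using her protocol, with blinded readings at 24, 48 and 72 hours.

- If only the ear differs, the effect is site-specific. OX40-Cre also recombines in epidermis and hair follicles, so check your allele in sorted keratinocytes before crediting T cells. If it's deleted there, test knockout marrow in Cre-negative hosts.
- A stronger adjuvant lot could mask a partial defect. Compare your control swelling with her raw data, and try a lower challenge dose.
- Re-genotype and confirm deletion in activated CD4 cells. Germline recombination, frequent through Cre-positive fathers, can compromise controls, so look for the deleted band in Cre-negative littermates.

If those don't explain it, consider microbiota changes from the move, or an overestimated original effect. Use 10 to 12 cohoused, sex-matched littermates per group for the deciding run.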